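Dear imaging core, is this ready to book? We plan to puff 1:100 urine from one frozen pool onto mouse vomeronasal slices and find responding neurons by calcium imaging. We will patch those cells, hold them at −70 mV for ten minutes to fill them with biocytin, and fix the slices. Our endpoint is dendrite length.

Urine varies between collections, but your single pool takes care of that.

A weak stimulus paired with voltage clamp does make us pause, since small changes in a faint signal disappear into amplifier noise. Urine gives only 2–4 pA under these conditions. Had you wanted percentage block of that current, we would have suggested screening for the rarer neurons that give about 500 pA to 10 nM E1050, a sulfated steroid.

That difficulty requires a current to be measured, and you measure none. Imaging selects the cell, the pipette delivers tracer, and the result comes from the microscope. Urine suits you well, as it should supply plenty of responders. Keep it at 1:100 and book the session as written.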